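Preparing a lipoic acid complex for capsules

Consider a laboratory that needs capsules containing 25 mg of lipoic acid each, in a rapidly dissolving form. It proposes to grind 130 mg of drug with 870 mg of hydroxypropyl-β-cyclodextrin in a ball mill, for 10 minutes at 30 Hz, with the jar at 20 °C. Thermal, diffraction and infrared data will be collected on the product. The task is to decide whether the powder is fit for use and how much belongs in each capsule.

The fill weight depends on drug content, which none of these measurements establishes. Milling under the proposed conditions can leave the powder deficient by roughly one third, despite the temperature control. Such powder nevertheless resembles a successful complex, with no melting peak, weak diffraction and a displaced carbonyl band. Capsules filled according to the recipe would then be underdosed.

The preferred route is spray-drying, which conserves essentially all of the lipoic acid.

1. Per gram of solids, dissolve 0.87 g of the cyclodextrin in 50 mL of water, followed by 0.13 g of drug at 40 °C.
2. Dry at an inlet temperature of 120 °C and a feed rate of about 4.4 mL/min, with a target outlet of 54 °C.
3. Dissolve several portions in equal volumes of methanol and water, and determine content by HPLC (C8, 215 nm). Results well above nominal call for troubleshooting.
4. Calculate the fill as dose divided by drug fraction. A confirmed fraction of 0.13 gives 192 mg. Weigh each fill, as the powder flows very poorly.
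5. Protect the product from light.

Freeze-drying also shows no apparent loss, but ranks second. Its product is very bulky, degrades more in light and can assay implausibly high.

The cause of the milling deficit is not established. Drug may decompose at impacts or adhere to the jar and balls. A laboratory wishing to retain its mill should weigh the charge and the collected powder, then assay several portions, a thorough methanol rinse of the hardware, and an unmilled mixture dissolved whole. A control far from 100% means that the assay needs repair. Powder uniformly near 100% can be used as planned. Otherwise, add up the drug in all the powder and the rinse. If it matches the input, homogenize and fill by measured content. If much is missing, degradation is likely, and the batch should be replaced with spray-dried material.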